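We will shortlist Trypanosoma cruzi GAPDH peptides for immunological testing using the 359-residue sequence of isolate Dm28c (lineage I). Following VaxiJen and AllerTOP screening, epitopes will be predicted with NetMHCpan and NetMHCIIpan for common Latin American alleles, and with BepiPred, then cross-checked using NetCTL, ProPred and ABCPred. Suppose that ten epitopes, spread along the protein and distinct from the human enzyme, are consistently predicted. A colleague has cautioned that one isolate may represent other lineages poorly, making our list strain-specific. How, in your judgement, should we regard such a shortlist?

Regard it as a sound shortlist for testing, likely to apply across T. cruzi lineages. The colleague's caution would carry weight for variable surface families such as trans-sialidases or mucins. GAPDH, however, is a highly conserved glycolytic enzyme, and lineages should differ at only a few of its 359 residues. An occasional substitution might affect one or two peptides, but is very unlikely to undermine ten spread along the protein. Their divergence from human GAPDH reflects a far more ancient separation and does not imply variability among strains. Take all ten forward to HLA-binding, T-cell or antibody assays as appropriate, which will establish which predicted epitopes are actually recognised.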